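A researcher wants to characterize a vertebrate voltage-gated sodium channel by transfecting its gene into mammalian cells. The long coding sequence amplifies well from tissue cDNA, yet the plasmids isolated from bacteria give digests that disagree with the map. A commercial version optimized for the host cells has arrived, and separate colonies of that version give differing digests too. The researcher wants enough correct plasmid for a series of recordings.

**Question 1. Why did buying an optimized gene not settle the matter?**

Optimization for expression does not aim to make a plasmid stable in E. coli. It can retain or create repeats or cryptic bacterial promoters, and cells that lose part of the insert may then grow faster. This explanation is plausible but unconfirmed. Screening more colonies at 30 °C in a strain for unstable DNA costs little, but repeated rearrangement in independent clones means it is time to resynthesize.

**Question 2. How is the replacement made?**

The central goal is to get as far from the original nucleotide sequence as the genetic code permits, without altering the protein.

First, establish the native sequence from uncloned cDNA PCR products, so that no bacterial error enters the design. Second, replace each codon with the synonym that differs from it most. Where options tie, take the one least like the failed commercial gene. Third, clear the draft of new repeats, promoter-like motifs, very high or low GC content and strings of rare codons. Fourth, count the bases that still match the native gene and divide by coding length. Prefer the lowest practical fraction, and verify that the translation is identical. Fifth, submit the sequence with the vendor's optimizer disabled.

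**Question 3. What must be checked, and where does the advice stop?**

Grow the plasmid again to see whether it stays whole, and examine every batch for transfection by digestion and full sequencing. Then test function against mock-transfected cells. A stable gene can express weakly, so a small current does not by itself indicate a broken plasmid.

These checks are essential because the approach is known from only a pair of poison frog NaV1.4 genes. Nobody has established how much divergence is enough or how often it fails. Many sodium channel genes need no such treatment, and recoding defeats any experiment about native codons or RNA regulation.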